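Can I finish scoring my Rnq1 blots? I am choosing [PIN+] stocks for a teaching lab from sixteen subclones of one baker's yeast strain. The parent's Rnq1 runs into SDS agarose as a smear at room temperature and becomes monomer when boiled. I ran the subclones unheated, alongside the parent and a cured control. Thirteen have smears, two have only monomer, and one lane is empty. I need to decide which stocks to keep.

Calling three subclones negative would be a mistake, because the empty lane tells you nothing yet. The other fifteen can be scored in the ordinary way.

With an unfamiliar prion domain, I would ask for a boiled partner for every lane and accept a smear in either, since some amyloids survive heat and some migrate only after heating. Your parent has already settled that point. Its Rnq1 polymers enter the gel at room temperature and dissolve on boiling, and these are subclones of that strain. You do not need to repeat the set with boiled samples.

First, confirm that the parent gives a smear on this blot and the cured control gives only monomer. Then keep the thirteen with smears as [PIN+] stocks. Record the two with monomer alone as having no detectable Rnq1 amyloid under your growth conditions.

For the empty lane, check lysis, loading, losses during clearing and transfer, since even a cured clone should show monomer. Rerun it from a fresh lysate if you need that stock.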